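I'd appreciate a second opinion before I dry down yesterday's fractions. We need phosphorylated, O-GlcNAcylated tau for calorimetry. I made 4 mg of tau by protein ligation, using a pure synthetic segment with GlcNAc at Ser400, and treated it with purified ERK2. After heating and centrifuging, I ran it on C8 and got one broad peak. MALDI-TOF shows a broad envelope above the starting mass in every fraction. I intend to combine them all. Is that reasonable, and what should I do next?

Pool the whole tau peak, as you intended. Taking a narrow cut would cost you protein without raising its sugar content.

Phosphorylating before the column is a problem when the sugar has been added by O-GlcNAc transferase. That enzyme leaves a partly modified population, and C8 stops enriching the glycosylated molecules once they are phosphorylated, probably because the phosphoforms blur the separation. People using that route have to glycosylate, enrich and recycle before adding kinase. Your sugar came in on a pure synthetic segment, so every full-length molecule already carries it, and purified ERK2 brings no O-GlcNAcase to remove it. You have nothing to enrich. The broad peak and mass envelope fit an ordinary spread of phosphate numbers.

Lyophilize the pool, desalt into ammonium bicarbonate to remove residual acid, and lyophilize again. Subtract the mass of the ligated glycoprotein from the pool's mean mass and divide by 80 Da to estimate the phosphate count. Then dialyze the tau and its binding partner against the same buffer, measure their concentrations and proceed with calorimetry.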